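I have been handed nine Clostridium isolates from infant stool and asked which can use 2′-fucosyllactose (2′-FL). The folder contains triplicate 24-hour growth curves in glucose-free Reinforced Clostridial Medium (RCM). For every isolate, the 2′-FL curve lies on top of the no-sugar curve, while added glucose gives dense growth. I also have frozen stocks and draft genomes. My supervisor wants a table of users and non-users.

Most people would compare the curves and enter nine negatives. But clostridia that gain nothing from 2′-FL in RCM can consume it in yeast-Casitone medium. Glucose cannot reassure me, since 2′-FL needs additional enzymes or transporters.

I will run both media for 48 hours with 1% 2′-FL, each with no-sugar, glucose and uninoculated controls and a known user. Within each medium, I will subtract the no-sugar curve area from the 2′-FL area. Even flat cultures get thin-layer chromatography against 2′-FL, lactose and fucose, plus acetate and butyrate measurements.

Substrate loss with extra growth or acid in either medium earns "user", with medium and extent stated. Intact sugar in both, while the known user consumes it, earns "use not detected". Today's entries are "undetermined".

If a remaining negative carries a GH95 fucosidase gene, I will check for both a secretion signal peptide and a fucosyllactose transporter, including its binding protein, before preparing further media. Either would make me suspect the medium. An intracellular enzyme with no transporter would not.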